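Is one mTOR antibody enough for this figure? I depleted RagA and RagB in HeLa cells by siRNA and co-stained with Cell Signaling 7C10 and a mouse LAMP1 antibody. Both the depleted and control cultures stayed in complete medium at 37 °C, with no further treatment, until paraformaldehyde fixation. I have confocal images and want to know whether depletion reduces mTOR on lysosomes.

Go ahead with the 7C10 images you have. For each cell, divide the mean mTOR intensity inside the LAMP1 mask by that in nearby cytoplasm, then compare depleted and control cultures.

A second antibody becomes necessary when a stress such as arsenite produces stress granules and you want to locate mTOR there too. Because 7C10 can miss that pool, you would stain a parallel coverslip with a granule-detecting antibody such as sc-1549-R. Your cells stayed unstressed in complete medium, and your question concerns the lysosomal pool, which 7C10 shows well.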